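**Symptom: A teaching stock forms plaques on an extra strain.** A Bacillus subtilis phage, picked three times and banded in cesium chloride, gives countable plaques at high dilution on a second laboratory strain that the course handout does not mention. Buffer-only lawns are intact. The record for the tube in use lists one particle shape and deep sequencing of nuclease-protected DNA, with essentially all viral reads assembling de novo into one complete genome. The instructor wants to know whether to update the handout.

Add the second strain to the phage's host list. Plaques at high dilution show that it reproduces there.

An extra host calls for caution when purity rests only on picking, banding and microscopy, because two similar-looking phages can pass through all three together and each contribute hosts. Here, the tube in use has been deeply sequenced, and one genome accounts for its viral reads. It holds one phage within the detection limit, so PCR screening of individual plaques is unnecessary. Record the titer on both strains and use the stock as usual.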